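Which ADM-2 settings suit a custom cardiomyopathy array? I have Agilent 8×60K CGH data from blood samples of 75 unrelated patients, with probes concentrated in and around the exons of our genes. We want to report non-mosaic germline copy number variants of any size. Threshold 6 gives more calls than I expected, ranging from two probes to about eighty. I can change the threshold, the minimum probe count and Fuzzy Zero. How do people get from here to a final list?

Filter your threshold 6 calls on how far their individual probes move. At least one third of the probes should reach +0.5 in a gain or −0.8 in a loss, and a three-probe call needs two such probes. These values sit close to the single-copy expectations of +0.58 and −1, which shallow artifacts rarely approach.

This works better than tightening the software because the ADM-2 score behaves like |mean log2 ratio| × √(probe count) / noise. An eighty-probe ripple can easily beat a real exon duplication. Expect threshold 8 to sacrifice around half the real calls for little improvement in precision. Fuzzy Zero and a three-probe minimum also throw away real variants.

The whole workflow goes as follows.

1. Check the derivative log ratio spread. Aim for 0.2 or less, and repeat any array at 0.3 or more.
2. Call at threshold 6 with Fuzzy Zero disabled and both centralization and GC correction enabled.
3. Accept intervals of at least two probes with an absolute mean log2 ratio above 0.3.
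4. Export the probe values and apply the one-third rule above.
5. Look through every profile, including targets with no call, since the software misses some visible variants. Grade candidates as likely, possible or unlikely against the flanking probes and overall noise, and get a second reader's review.
6. Confirm whatever you will report by qPCR or another independent method. Even convincing calls can fail, particularly near centromeres.
7. Hybridize some samples twice to estimate misses, as one run may overlook a fifth to a half of calls.

The rule has not been well validated outside the data it was developed on. Before committing, tally the confirmed and refuted calls that each setting keeps in your hands. Include small known variants, because large controls pass anything, and relax the probe cutoffs if your true ratios are compressed. Do not reuse these amplitude filters for mosaic or tumour work.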